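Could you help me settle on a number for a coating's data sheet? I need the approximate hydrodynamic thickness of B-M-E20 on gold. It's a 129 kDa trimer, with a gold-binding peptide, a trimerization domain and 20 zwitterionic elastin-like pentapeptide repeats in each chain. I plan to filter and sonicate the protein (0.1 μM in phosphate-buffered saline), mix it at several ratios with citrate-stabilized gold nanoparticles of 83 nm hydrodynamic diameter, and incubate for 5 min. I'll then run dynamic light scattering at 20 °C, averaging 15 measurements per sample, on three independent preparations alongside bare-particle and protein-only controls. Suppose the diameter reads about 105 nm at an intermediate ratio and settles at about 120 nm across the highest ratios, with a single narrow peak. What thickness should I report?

Report a hydrodynamic thickness of about 18–19 nm. The coating adds to both sides of the particle, so the thickness is (120 − 83)/2 = 18.5 nm.

Use the plateau because it represents a saturated surface. The 105 nm reading, equivalent to 11 nm, reflects partial coverage. A single narrow peak that stops growing as you add protein also argues against aggregation, and free protein at 0.1 μM will scatter very little beside gold of this size.

Curvature does give the chains more room towards their outer ends, so they might extend a little further on flat gold. However, your particle radius is more than twice the layer thickness, and brush height depends only weakly on crowding. I would roughly estimate the difference at a couple of nanometres, which does not matter for an approximate value.

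The data sheet could read: "Hydrodynamic thickness approximately 19 nm at saturation, measured by dynamic light scattering on 83 nm gold particles in phosphate-buffered saline at 20 °C." Add the standard deviation from your three preparations.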